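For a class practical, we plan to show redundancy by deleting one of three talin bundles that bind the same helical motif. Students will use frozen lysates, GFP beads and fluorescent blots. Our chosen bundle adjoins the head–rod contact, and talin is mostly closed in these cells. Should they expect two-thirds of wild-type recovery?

That arithmetic treats connected parts as independent. When one limits another, taking more away needn't give less. Infected mice, for instance, can survive better without both main T cell subsets than without just one, for reasons still unknown.

Here the deleted bundle may help keep the other two out of reach. Students could see a stronger band and decide that it never was a binding site.

I would favour an increase, though its size can't be predicted. Present wild-type as a potentially masked baseline, since the sites exposed may outweigh the one deleted, although that mechanism is unproven. Pilot it three times, normalising to captured bait and including GFP alone. Add a motif-mutant partner, which should lose any gained binding.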